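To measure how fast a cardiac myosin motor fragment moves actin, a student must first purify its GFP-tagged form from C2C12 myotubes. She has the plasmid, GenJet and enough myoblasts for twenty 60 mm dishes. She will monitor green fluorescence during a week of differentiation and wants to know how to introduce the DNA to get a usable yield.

Transfect the myoblasts while attached and about 95% confluent, then start differentiation roughly 3.5 hours later. Yield depends on DNA entering cells that subsequently fuse. Mature myotubes transfect poorly, so delivery comes first. The manufacturer's suspension treatment impairs fusion, so the monolayer must stay intact. Complexes should be concentrated yet reach every cell, so cover each dish with just 500 µL serum-free DMEM and add 5 µg DNA complexed with 20 µL GenJet in another 500 µL. After 20 minutes at 37°C, add 5 mL growth medium until the switch.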